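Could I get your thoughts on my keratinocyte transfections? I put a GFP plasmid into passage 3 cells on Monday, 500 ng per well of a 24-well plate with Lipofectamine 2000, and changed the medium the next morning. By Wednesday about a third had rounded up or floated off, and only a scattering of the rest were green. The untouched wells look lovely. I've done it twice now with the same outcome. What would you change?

I'd shorten the exposure first. This looks like Lipofectamine 2000 toxicity, and overnight is a long time for primary keratinocytes. Replace the medium after 4 hours and drop to 250 ng of DNA per well, comparing 0.5, 0.75 and 1 µL of reagent. Transfect at 60 to 70% confluence, without antibiotics.

Next, check calcium exposure. Keratinocytes start differentiating in serum or high calcium and then transfect poorly. Keep them in their usual low-calcium medium, and use only about 50 µL of Opti-MEM to form the complexes, since it contains considerably more calcium.

The DNA itself may also contribute, through endotoxin or innate DNA sensing, so use an endotoxin-free prep. Include a reagent-only well and, if possible, a different clean GFP plasmid. Death with reagent alone implicates the lipid, while death with only your plasmid implicates the prep. If both plasmids kill, lower the dose of complexes further.

I'd also test a gentler reagent on the same plate, such as TransIT-Keratinocyte, FuGENE HD or Lipofectamine 3000. Score survival and GFP at 24 and 48 hours, and count 15 to 30% green in a healthy culture as a good result.

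If you need most cells expressing, move to nucleofection or mRNA for short experiments, or lentivirus for anything involving prolonged culture or differentiation.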